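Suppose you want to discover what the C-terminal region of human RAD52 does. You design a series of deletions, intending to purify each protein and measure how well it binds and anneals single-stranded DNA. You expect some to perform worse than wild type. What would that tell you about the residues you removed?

The customary approach is to match protein concentrations and blame any loss on the missing residues. Its flaw is that it assumes the proteins have assembled alike. Recombinant RAD52 can contain open rings and closed rings, which look the same by SDS-PAGE, intact mass and circular dichroism.

Why should you care? With untagged bacterial protein in vitro, closed rings can grip single-stranded DNA around ten times less tightly, and C-terminal deletions can tip the mixture toward them. Your mutant could seem feeble even though its open rings work normally.

Now, laboratories differ in what they find, and even wild type sometimes shows only closed rings. So examine your own material. Put every protein through high-resolution cation exchange, where open rings elute first, and establish what each peak contains from electron microscopy class averages. Report the proportions. Where both forms appear, collect them separately and see whether their activities differ.

Then compare like with like, ideally open with open. Give the deleted residues a function only when the defect survives that comparison.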